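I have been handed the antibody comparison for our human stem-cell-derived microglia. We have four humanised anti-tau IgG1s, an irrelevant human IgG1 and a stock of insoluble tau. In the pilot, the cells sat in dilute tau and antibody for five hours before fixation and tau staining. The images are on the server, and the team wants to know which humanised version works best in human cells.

Each spot in these images is tau that entered a cell and has not yet been destroyed. Both processes ran for five hours, and an antibody that engages Fcγ receptors can accelerate destruction. If I reward brightness, I may reward complexes that enter and then linger. In primary mouse microglia, working IgG1 can leave about half the control signal and an effectorless version about double.

That pattern has thin support, and other cells or isotypes can go the opposite way, so my first job is to establish the direction here. I need an effectorless partner with identical variable domains. If the parent lowers tau and the partner restores it, masking is unlikely to explain the drop. I also need bafilomycin A1, started an hour early, with and without antibody, since it blocks basal degradation too.

I will detect a distant epitope with a rabbit antibody and measure above-background spot area per viable cell. If the controls support clearance, I will rank by 1 − candidate/isotype across doses and three differentiations.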